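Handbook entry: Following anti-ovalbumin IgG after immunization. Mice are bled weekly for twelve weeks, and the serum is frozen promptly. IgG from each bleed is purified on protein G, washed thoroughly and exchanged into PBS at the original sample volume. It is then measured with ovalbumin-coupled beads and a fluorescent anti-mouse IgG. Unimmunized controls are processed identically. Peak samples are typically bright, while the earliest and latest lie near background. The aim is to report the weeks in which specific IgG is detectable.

The usual approach is to read samples directly against a negative cutoff, and its flaw is that active complement in untreated serum can mask bound antibody. Weak bleeds then read negative while strong ones stay positive. Such serum may need 30 minutes at 56°C, with equally heated negatives. These samples are purified IgG in PBS, so proceed as usual.

1. Run the samples unheated, because purification has already removed functional complement.
2. Use one dilution throughout, so that the weeks are comparable.
3. Set the cutoff at the mean plus three standard deviations of about 25 purified negatives, because background depends on preparation.
4. Include antigen-free beads to reveal nonspecific binding.
5. Dilute a bright and a weak sample in twofold steps. Signals should fall steadily within the working range.
6. Report the weeks above the cutoff, and label the rest as not detected under these conditions, since every assay has a detection limit.

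Laboratories report mixed benefits from heating. If you switch to whole serum, check by comparing heated and unheated aliquots.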